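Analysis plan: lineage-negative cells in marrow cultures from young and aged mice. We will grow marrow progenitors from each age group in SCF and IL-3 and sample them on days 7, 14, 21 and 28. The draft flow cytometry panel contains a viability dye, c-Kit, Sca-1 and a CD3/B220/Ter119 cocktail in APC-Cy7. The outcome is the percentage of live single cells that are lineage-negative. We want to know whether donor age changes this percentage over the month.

The lineage boundary will be set with matched isotype controls. Mast cells can dominate these cultures by weeks three to four, and they bind antibodies nonspecifically, even after Fc block. A fluorescence-minus-one (FMO) control omits the lineage antibodies and cannot reveal that binding, so its gate would call dimly stained mast cells lineage-positive. The loss is roughly the mast cell fraction times the share crossing the gate, and could reach tens of percentage points.

1. We will add FcεRIα in its own channel, since mast cells can resemble c-Kit+Sca-1+ progenitors, and add CD11b and Gr-1 for myeloid cells.
2. Each donor group on each day will have a full stain, a lineage FMO and an isotype tube. The isotype tube keeps the complete panel but replaces each lineage antibody with a control of the same isotype, fluorochrome and concentration.
3. All three will receive heparin with Fc block before staining, and an extra isotype tube will receive no heparin. We will titrate beforehand for the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives.
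4. We will place the boundary above the dim population in the heparin-treated isotype tube, starting at its 99.5th percentile. Isotype gating will still apply if heparin is unavailable.
5. We will estimate the artifact as the isotype percentage above the FMO boundary minus the FMO percentage above it. These events should be mainly FcεRIα-positive and decline with heparin. Otherwise, we will examine dead cells, antibody excess and compensation.
6. We will confirm that fresh marrow positives clear the boundary and check other dim channels against their own isotypes.
7. We will report lineage-negative FcεRIα-positive and FcεRIα-negative cells separately.

The FMO will suffice wherever it agrees with the isotype tube, as expected on day 7. The supporting evidence is qualitative, and the titration and percentile are unvalidated, so steps 5 and 6 are required.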